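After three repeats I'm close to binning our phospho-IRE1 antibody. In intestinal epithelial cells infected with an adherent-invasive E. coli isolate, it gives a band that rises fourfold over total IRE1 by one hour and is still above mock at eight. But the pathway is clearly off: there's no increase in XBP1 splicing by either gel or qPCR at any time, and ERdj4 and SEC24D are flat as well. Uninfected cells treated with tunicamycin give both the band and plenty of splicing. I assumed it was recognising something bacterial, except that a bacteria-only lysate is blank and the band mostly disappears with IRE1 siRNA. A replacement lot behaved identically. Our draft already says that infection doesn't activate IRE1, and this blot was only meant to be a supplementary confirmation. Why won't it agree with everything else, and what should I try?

Your antibody is probably right: infection appears to phosphorylate IRE1 without increasing XBP1 splicing. Your controls support the band's identity, and ERdj4 and SEC24D both depend on spliced XBP1, so they can't exclude other IRE1 outputs, such as JNK activation. Signalling without splicing is unsettled and may vary between infections, so check it in yours.

- Confirm phosphorylation with lambda phosphatase and a Phos-tag gel.
- Add tunicamycin to infected cells. Weaker splicing than in uninfected cells would suggest active suppression.
- Blot RTCB, the ligase that rejoins cut XBP1 mRNA. Its loss could explain the flat splicing.
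- Try about 1 µM KIRA8. Losing the band favours autophosphorylation, while persistence suggests another kinase.
- Measure phospho-JNK from one hour and the IRE1 decay target BLOC1S1, comparing IRE1 siRNA with 4µ8C. An effect of siRNA alone suggests kinase or scaffold signalling.

Change the draft to "infection increases IRE1 phosphorylation without a detectable increase in XBP1 splicing."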